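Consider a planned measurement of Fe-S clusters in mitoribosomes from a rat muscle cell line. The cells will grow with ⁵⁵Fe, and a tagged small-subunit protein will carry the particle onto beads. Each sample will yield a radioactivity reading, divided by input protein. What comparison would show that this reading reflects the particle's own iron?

Write the reading as R = C + X, where C is cluster iron and X is everything else. Core assembly knockdown lowers C but makes cells accumulate iron, which could increase X. Thus R may rise, as reported for human mitoribosomes, though labs disagree. For rat cells, check by counting lysate and beads with and without knockdown.

If X could be masking a drop, remove C without adding cellular iron: deplete the ligating subunits mS25 and bS18m, and confirm similar lysate ⁵⁵Fe. If R then approaches tag-only background, assign the iron to the particle.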